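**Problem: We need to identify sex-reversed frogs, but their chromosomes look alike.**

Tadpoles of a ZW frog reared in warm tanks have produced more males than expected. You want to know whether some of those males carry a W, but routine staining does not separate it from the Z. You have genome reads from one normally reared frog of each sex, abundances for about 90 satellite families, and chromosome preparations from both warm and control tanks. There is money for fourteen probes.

**Likely obstacle**

Calling sex reversal requires a dependable W marker, and ordering only the most female-biased families may leave you without one. The female/male ratio is approximately R = (A_female + Z + W)/(A_male + 2Z), where A is the autosomal amount. Plentiful autosomal copies flatten R even when W carries an obvious block, and different positions on Z and W do not register. Worse, the leading family may be an autosomal cluster that happens to be large in your sequenced female. Males carrying it would be wrongly called ZW. Requiring a large absolute excess gives no protection, because such clusters can span megabases.

**Remedy**

1. Normalize abundances to library size and calculate R. Keep families with R ≥ 2 or no male reads even below 0.02% of the genome. Their counts are noisy, but they can yield W-exclusive probes.
2. Allow biased families seven places at most, using R ≥ 2, no male reads or R < 0.75. Work from abundant to rare in each direction.
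3. Protect the other seven or more places for families picked whatever their ratio. Enter any known from sex chromosomes of related frogs first.
4. Add families sharing a RepeatExplorer supercluster with ribosomal DNA, particularly if silver staining shows a nucleolar organizer on the suspected pair.
5. Complete the set with clearly tandem families, mixing the most abundant with some at roughly 0.1–0.25%. The top few may be diagnostic or may label every centromere, so try them on both sexes.
6. Hybridize several control frogs per sex, including the sequenced pair if possible. Record arm, position, site number and intensity, and orient shared signals with a second color.
7. Score warm-tank males only with patterns that proved consistent, since Z sites also vary.

**If nothing separates the pair**

The allocation is a judgment based on few species, and the advice on rare families rests on one. Barely differentiated chromosomes may lack a diagnostic satellite, so failure does not exclude sex reversal.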